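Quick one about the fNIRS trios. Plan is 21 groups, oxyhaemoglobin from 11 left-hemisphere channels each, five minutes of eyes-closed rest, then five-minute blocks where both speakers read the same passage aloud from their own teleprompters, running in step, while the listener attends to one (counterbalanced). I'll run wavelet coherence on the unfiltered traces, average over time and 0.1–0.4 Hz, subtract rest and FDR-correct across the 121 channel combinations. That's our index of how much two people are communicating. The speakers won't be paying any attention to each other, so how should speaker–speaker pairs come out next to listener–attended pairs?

Your speakers share something besides attention: they read the same words at the same time, so they will tend to breathe at the same phrase boundaries. Speech breathing falls largely within 0.1–0.4 Hz and modulates blood pressure and oxyhaemoglobin in both scalp and brain. Those fluctuations can rival or exceed the neural signal, which is already attenuated at the faster end of your band. Synchronised jaw movement and speech-related cortical activity add further coherence.

Subtracting rest won't cancel this, because the speakers breathe independently at rest and become aligned only during reading. FDR correction won't help either, as the coherence is real. The listener shares the passage's timing, but their breathing is much less tightly tied to it. They also hear the same words in step from both speakers, so attended and unattended pairs may barely differ.

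I'd expect speaker–speaker pairs to show widespread coherence increases, probably larger than listener–attended pairs, despite not communicating. Your index would therefore mislead. Give the speakers different, independently paced passages, and record respiration and short-separation channels for regression. Then compare attended with unattended pairs, and use pseudo-pairs from different sessions with the same text and timing to estimate how much coherence the task alone produces.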